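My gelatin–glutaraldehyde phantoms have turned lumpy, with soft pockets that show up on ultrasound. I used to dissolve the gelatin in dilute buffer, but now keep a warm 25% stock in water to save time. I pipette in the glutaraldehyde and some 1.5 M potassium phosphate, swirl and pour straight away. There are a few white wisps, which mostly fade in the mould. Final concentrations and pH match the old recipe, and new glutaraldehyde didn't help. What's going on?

Most likely, the concentrated phosphate is salting out the gelatin. Where 1.5 M phosphate meets 25% gelatin, it produces those white, protein-rich wisps, and glutaraldehyde fixes them before they fully redissolve. That leaves dense lumps and weak pockets despite the correct final composition.

Dilute the phosphate with all the recipe's spare water, ideally to 0.2 M or less, and warm it to 40 °C. Stir it slowly into the gelatin, then mix thoroughly for at least 30 seconds and until completely clear. Any wisps should redissolve, but gelatins differ, so check against a light. Only then add the glutaraldehyde, diluted to about 1 to 2% in a little reserved water, in a fume hood. Stir for 20 to 30 seconds and pour, keeping the stirrer submerged because bubbles also show on ultrasound.

Poor glutaraldehyde mixing is the next suspect, since swirling barely blends viscous gelatin. Your stock may also be degrading if kept warm for days, though that softens the whole gel. Refrigerate it in portions and melt only what you need.

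To check, make two small batches from the clear premix, swirling the glutaraldehyde into one as you do now and stirring it, diluted, into the other. If both are smooth, phosphate was the cause, and if only the stirred one is, mixing matters. If neither is right, go back to dissolving fresh gelatin in dilute buffer.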